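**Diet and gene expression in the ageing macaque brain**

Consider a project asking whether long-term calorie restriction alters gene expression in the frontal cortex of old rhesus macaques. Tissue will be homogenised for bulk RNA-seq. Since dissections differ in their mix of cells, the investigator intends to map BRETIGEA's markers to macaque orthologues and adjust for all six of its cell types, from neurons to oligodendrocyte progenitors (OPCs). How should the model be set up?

An estimator returns six scores whether or not each marker set carries a common signal, so accepting them all can give a false sense of control. In aged human prefrontal and temporal cortex, BRETIGEA's OPC markers have a median correlation near 0.1, against roughly 0.4 to 0.8 for the remaining types. That finding does not settle how they behave in macaques, and the monkey data must decide.

First, take each type's top 100 mapped markers and calculate their median pairwise Pearson correlation across animals. Do the same for random genes of matching expression, which supply a baseline. Next, estimate composition 100 times, each time using 25 markers picked at random from each type's top 250, and correlate the estimates between runs.

These tests measure consistency. A good result does not prove a score accurate, and a poor one does not say what went wrong.

Include the OPC score if its markers correlate at around 0.4 or better, clearly exceed the baseline, and give estimates about as repeatable as the rest. Otherwise, fit the diet effect without it.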